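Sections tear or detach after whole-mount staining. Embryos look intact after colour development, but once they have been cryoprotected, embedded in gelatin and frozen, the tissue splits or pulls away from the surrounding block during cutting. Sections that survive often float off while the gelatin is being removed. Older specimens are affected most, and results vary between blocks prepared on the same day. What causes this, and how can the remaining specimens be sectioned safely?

The likeliest cause is incomplete infiltration. Older embryos equilibrate slowly, so they freeze and cut differently from the surrounding gelatin. Floating sections also suggest poor slide adhesion. Test these changes on one spare older specimen first:

1. Postfix in 4% PFA, wash, and leave in 15% sucrose until sunk, then overnight. Infiltrate with 7.5% gelatin in 15% sucrose at 37°C for several hours, or overnight for large embryos. Trimming and opening cavities helps it enter.
2. Freeze small, equally sized blocks in isopentane at about minus 60°C. Check the temperature each time, since drift could explain the variation between blocks.
3. Equilibrate blocks in the cryostat for 30 minutes, then cut at 16 to 20 µm and about minus 25°C with a fresh blade.
4. Collect on charged or subbed slides and dry overnight. Remove gelatin in 37°C PBS without agitation, or simply leave it and use aqueous mountant, since it rarely obscures the stain.

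Gaps around the tissue point to infiltration, holes to slow freezing, and cracks through the whole block to excessive cold.

Already frozen specimens can be thawed, melted out at 37°C and reinfiltrated, although ice damage is permanent. If the trial still tears, embed the rest in 4% agarose and cut 50 µm vibratome sections, which avoids freezing.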